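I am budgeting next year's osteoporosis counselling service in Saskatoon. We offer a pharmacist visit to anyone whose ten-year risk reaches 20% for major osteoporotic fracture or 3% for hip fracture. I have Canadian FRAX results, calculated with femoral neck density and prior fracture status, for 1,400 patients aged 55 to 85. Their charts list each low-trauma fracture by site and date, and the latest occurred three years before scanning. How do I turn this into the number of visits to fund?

Correct the probabilities before counting, or you will fund too few visits. FRAX's prior fracture answer ignores site and number, which still matter years later.

Count clinically diagnosed fractures, omitting skull, neck, hands, ankles and feet. For two or more, multiply major fracture probability by 1.3 and hip probability by 1.7. For a single clinical vertebral fracture, multiply only major fracture probability by 1.3. Leave everyone else unchanged, including those with one hip fracture.

Fund a visit for each patient now reaching either threshold. These factors lack external validation, so show the unadjusted count too.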